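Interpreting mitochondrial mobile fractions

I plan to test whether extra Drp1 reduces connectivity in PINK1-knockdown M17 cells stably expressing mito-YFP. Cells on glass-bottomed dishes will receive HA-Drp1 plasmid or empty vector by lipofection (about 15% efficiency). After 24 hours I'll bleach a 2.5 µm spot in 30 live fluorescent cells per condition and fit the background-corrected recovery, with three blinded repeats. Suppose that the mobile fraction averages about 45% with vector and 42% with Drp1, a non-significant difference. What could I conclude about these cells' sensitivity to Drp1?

Suppose the cells were declared insensitive to Drp1 and this proved wrong, despite good fits, blinding and consistent repeats. The step those checks cannot see is the choice of cells. Every cell carries mito-YFP, while HA-Drp1 is invisible during live imaging, so fluorescence says nothing about which cells took up the plasmid.

At 15% efficiency, only four or five of each 30 cells would express extra Drp1. If the others remain at 45%, an overall mean of 42% implies about 25% in the expressing cells, since 0.85 × 45 + 0.15 × 25 = 42. A large loss of connectivity would thus give exactly the proposed result. Even abolishing recovery in every transfected cell would lower the mean only to about 38%. This dilution is essentially certain, and an HA blot could look fine regardless.

A floor effect is another possibility, because PINK1 knockdown may already have fragmented the network. However, a mobile fraction of 45% leaves considerable room to fall, making this a much weaker concern.

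The result would therefore support no conclusion about sensitivity, as it fits both no effect and a near halving of the mobile fraction in expressing cells. The experiment needs a live marker, preferably mCherry expressed from the same plasmid in both arms, with bleaching restricted to red cells chosen without regard to mitochondrial shape. HA staining afterwards can confirm that the marker tracks Drp1 expression.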